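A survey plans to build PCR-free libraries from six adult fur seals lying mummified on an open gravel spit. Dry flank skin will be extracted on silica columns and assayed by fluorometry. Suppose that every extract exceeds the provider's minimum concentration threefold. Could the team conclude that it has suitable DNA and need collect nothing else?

The sample comes from the outside of a weathered object, and it is judged by amount when its use depends on length. Exposure can break long molecules while leaving plenty of pieces to be measured.

Here the skin takes the sunlight, and the fluorometer registers short fragments along with long ones. The team could conclude only that it has enough DNA, and might leave better material on the spit.

In mummified dolphins, frozen muscle can retain longer DNA than skin despite yielding less, probably because it is sheltered. Laboratories report mixed results, and for seals this is only a suspicion. To test it, collect deep back muscle as well as skin. Put the skin in 96% ethanol, but freeze the muscle at −20 °C without ethanol, taking enough for several extractions. Compare the paired extracts by electrophoresis, and choose the tissue by fragment length.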